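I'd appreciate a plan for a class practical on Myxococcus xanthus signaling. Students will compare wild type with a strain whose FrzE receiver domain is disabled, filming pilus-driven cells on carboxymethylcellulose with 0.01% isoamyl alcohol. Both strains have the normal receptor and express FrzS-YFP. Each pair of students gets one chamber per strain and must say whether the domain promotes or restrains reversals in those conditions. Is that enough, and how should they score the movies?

Two chambers per pair are enough for this question. A single-dose comparison misleads when the pathway is driven hard. Above roughly 0.075% alcohol, or with a hyperactive receptor, this mutant largely stops reversing and appears to have lost an activator. Your 0.01% is far below that level and your receptor is normal, so losing the brake raises reversals as expected.

Have the students prepare both chambers from the same alcohol dilution and check that the cells are moving. They should collect an image every 15 seconds and follow each cell for 10 minutes or longer.

Pilus-driven cells often jerk backward without truly reversing, so tell the class to accept a change of direction only when the bright FrzS-YFP cluster swaps ends. For each strain, they should divide accepted events by total minutes tracked, including the time from moving cells that never reverse. Put every pair's rates on the board so that they can see the scatter.

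Run the practical as designed, and have them read a higher mutant rate as showing that the domain restrains reversals under these conditions.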